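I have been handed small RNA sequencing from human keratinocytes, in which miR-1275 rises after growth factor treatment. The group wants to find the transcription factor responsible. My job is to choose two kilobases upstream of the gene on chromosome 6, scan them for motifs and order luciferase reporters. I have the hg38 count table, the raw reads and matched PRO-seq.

Before ordering anything, I need to know which DNA makes this RNA. It is only 17 nucleotides long, and it also lies within a transcript from the ribosomal spacer promoter. Since hg38 lacks most ribosomal DNA, the label in my table could send me to the wrong promoter.

I will search a complete assembly with the mature sequence, then realign with multimappers retained and ribosomal filtering disabled. For counting, I need one whole ribosomal repeat including its intergenic spacer, the chromosome 6 locus and housekeeping controls. PRO-seq reads on the correct strand that reach into distinguishing flanks should show which candidate responds to treatment.

A strong repeat signal would not settle it, because it pools many copies and shows only transcription. Reports on the mature RNA's origin conflict, and in some cells the annotated gene may supply essentially all of it. I will therefore ask for sequence-confirmed hairpin deletions and measure mature miR-1275 against parental cells, with and without treatment. If the induced RNA disappears, I will order the chromosome 6 reporters.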